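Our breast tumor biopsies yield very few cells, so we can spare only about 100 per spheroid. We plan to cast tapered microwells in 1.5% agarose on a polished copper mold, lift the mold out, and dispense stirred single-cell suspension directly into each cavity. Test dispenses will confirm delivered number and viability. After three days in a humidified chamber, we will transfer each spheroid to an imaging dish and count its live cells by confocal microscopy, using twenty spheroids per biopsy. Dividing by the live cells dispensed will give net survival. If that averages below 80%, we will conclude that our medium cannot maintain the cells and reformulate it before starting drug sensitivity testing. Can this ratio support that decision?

For this ratio to judge the medium, cells missing from the final count must have died, and the medium must be responsible. The denominator is well supported, since test dispenses will confirm number and viability. Counting should also be feasible, because 100 cells form a spheroid roughly 80 µm across, and the humidified chamber addresses evaporation. Division could mask some death, but that is acceptable in a measure of net maintenance.

Less secure is the assumption that the spheroid contains all the survivors. Dispensing into a tapered well brings cells together but does not make them adhere. A dissociated breast biopsy can contain lymphocytes and poorly cohesive tumor cells that remain alive without joining the aggregate. These enter the denominator but may be left behind at transfer. If 90% of cells survive and 80% of those reach the imaging dish, the result is 72%, and an adequate medium fails. Averaging twenty spheroids would only make that biased figure more precise.

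The wells must also be harmless. Agarose is inert, but it will be cast as a hot aqueous solution against copper, and any dissolved metal will remain after the mold is lifted. Dissolving just one nanometer of surface oxide into a gel 2 mm deep would give tens of micromolar copper, potentially enough to stress primary cells over three days. Actual release is unknown, and viability at dispensing would not reveal it.

As planned, therefore, a ratio below 80% cannot justify reformulation, chiefly because it confounds death with incomplete incorporation and recovery. I recommend soaking the gels in several changes of medium before seeding to reduce any copper, and staining and counting the live cells left in each well after transfer. The threshold should then be applied to the spheroid and residual counts combined.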